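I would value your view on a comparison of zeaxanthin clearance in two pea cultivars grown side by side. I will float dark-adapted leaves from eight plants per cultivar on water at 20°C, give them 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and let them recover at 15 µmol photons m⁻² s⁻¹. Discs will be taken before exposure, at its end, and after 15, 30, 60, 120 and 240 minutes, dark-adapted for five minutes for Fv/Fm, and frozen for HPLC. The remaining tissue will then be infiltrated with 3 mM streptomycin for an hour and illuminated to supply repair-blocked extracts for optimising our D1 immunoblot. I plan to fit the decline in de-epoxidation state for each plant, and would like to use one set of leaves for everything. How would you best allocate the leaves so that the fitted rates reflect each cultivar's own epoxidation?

The streptomycin would matter if it reached tissue that was still contributing to your curves. Blocking chloroplast translation prevents D1 repair and deepens photoinhibition, which can slow zeaxanthin epoxidation. In your sequence, though, the last disc is frozen before infiltration begins, so the drug cannot affect any fitted rate. Nor does the earlier treatment spoil the leftovers, since optimising a blot only requires suitable extracts.

The five minutes of darkness allow a little more pigment conversion before freezing. Every disc gets the same interval, so this mainly shifts the time axis, which has little effect on an exponential rate constant. Some quenching will persist in those Fv/Fm readings, but your rates come from HPLC. Recovery at 15 µmol photons m⁻² s⁻¹ is dim enough that renewed zeaxanthin formation should be negligible, so the decline should represent epoxidation. If one cultivar suffers more photoinhibition and clears zeaxanthin more slowly as a result, that is part of its response to this exposure.

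That leaves the practical matter of getting seven discs from each plant. Pea leaflets are small, and repeatedly punching one would leave the late samples surrounded by wounds. A few matched leaflets per plant provide enough room, provided that leaflet position does not always coincide with the same sampling time. Four hours of floating at 20°C is mild and is shared by both cultivars, and the de-epoxidation state, being a ratio, is insensitive to small differences in disc size.

I would go ahead with one set of leaves, as you propose. Take fully expanded leaflets from the same node on each plant, enough for seven well-separated discs, and randomise which position supplies each time point. Fit one curve per plant and compare the eight rates from each cultivar. Once the 240-minute discs are frozen, everything remaining can go into streptomycin. I am confident that this reuse will not bias the comparison, although how small a difference you can detect will depend on variation between plants. A separate set for the blot would add work without improving the rates.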